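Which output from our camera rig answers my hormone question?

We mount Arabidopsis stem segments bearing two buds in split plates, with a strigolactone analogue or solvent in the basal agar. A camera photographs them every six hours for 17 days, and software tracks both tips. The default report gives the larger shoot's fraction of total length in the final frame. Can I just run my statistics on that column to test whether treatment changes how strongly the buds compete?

Export the full tracks and plot top shoot length against bottom shoot length, one connected path per segment. Then sort the paths into three groups and compare their frequencies between treatments.

Paths that climb the diagonal show shoots growing together, which suggests weak competition. Paths that hug an axis show dominance. Paths that hug an axis and then swing toward the diagonal show one shoot growing after the other, consistent with strong inhibition and later release.

Your default column, the relative growth index, can give the first and third groups the same score. If a leader stops and its neighbour catches up, the index can lose most of its range, falling from nearly 1 to nearly 0.5. A difference in when shoots stop could then pass for a difference in competition.

For any swinging paths, check that the second shoot accelerated as the first slowed, and plot the index over time to look for a rise and fall. Comparing values before the leader stops is a reasonable extra, though it isn't a validated correction. I don't know whether your treatment produces handovers. If the tracks show none, use the final column for segments with an active bud.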